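Fluorescent RNA probes are meant to tell us when a gene is active. But in heterocysts, the nitrogen-fixing cells of some cyanobacteria, labeling vanishes around maturation and later returns, probably because the new envelope excludes probes until it ages. So a blank may only mean that your reagent stayed outside.

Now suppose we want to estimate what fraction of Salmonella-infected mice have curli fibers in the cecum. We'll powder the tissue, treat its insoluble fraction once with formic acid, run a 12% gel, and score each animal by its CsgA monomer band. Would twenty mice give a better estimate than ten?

Our acid, like those probes, has to get in, and debris may be its envelope. Whatever the mechanism, tissue curli can survive one treatment and never leave the well. Twenty mice could just give you a more precise underestimate.

Nor can we wait for this barrier to age. Before adding animals, give every pellet three rounds of 500 µL of fresh 90% formic acid, an hour at minus eighty, and 24 hours of lyophilization. That releases monomer and dimer. Measure bacterial load too, since sparse colonization can fall below detection. And blot the wells, because a mouse with signal only there needs its sample treated further before it enters your tally.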